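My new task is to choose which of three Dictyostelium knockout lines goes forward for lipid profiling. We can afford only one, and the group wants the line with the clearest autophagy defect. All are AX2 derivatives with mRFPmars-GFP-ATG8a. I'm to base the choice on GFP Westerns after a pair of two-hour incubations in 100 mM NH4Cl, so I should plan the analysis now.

Under this treatment, the reporter's two fluorophores stay together when it is cleaved. There is an RFP-GFP product and no detectable free GFP, so the textbook measurement would leave me choosing among three blanks. Cells missing ATG12 or ATG16 make less of the joined product, which gives me a benchmark.

I'll therefore treat one of those knockouts and wild type in parallel with my three lines. I'll image everything from 20 to 100 kDa and look for a band near 54 kDa that reacts with GFP and RFP antibodies but not with anti-ATG8a. The uncut protein should sit near 70 kDa. From the GFP signals I can work out joined / (joined + uncut), remembering that this is a rough comparison and not a validated flux measure.

Autolysosomes probably do the cutting, but I can't exclude other sites or damage during lysis. I'll use hot SDS buffer and check that expression is comparable. The line with the most consistent shortfall in joined product gets the profiling slot.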